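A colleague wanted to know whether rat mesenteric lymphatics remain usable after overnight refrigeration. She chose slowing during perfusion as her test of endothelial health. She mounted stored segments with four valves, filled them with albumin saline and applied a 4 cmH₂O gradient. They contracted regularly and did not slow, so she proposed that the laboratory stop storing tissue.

These segments had four valves, and at that length even fresh, healthy vessels rarely slow under this gradient, probably because shear is insufficient. Her test therefore cannot demonstrate storage damage.

She should compare fresh and stored two-valve segments, which normally respond in plain albumin saline, and check the endothelium with 1–10 µM acetylcholine. Alternatively, 1 mM luminal L-arginine gives most long segments an enhanced response. Any confirmation with 100 µM L-NAME belongs in separate, unsupplemented vessels, because arginine often overcomes the block. Evidence is sparse, so she should verify fresh responses first.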